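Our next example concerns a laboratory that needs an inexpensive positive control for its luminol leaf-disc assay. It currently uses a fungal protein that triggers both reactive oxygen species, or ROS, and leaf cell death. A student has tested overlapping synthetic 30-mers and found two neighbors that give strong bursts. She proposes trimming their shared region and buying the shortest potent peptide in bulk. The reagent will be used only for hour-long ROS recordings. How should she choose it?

Notice that the reagent has to produce ROS and nothing else. She is measuring the response she needs, in the format she will use, and her free peptides already work.

There would be reason for caution if she were mapping cell death. A synthetic peptide can give a burst and leave the leaf alive, while the same segment kills when fused to His-tagged maltose-binding protein. For that question, she would need fusions before dismissing a nonlethal sequence. Her present decision involves no inference about death, so her plan is right.

She should synthesize the overlap and shorten it from each end. She tests each peptide at 1 µM beside buffer and an active 30-mer, then retests negatives at 10 µM. For the active ones, she runs dilution series on independent batches of plants and compares half-maximal concentrations. She buys the shortest peptide that retains about the potency of its parent, and records it as the minimum for ROS as a free peptide at the stated dose.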